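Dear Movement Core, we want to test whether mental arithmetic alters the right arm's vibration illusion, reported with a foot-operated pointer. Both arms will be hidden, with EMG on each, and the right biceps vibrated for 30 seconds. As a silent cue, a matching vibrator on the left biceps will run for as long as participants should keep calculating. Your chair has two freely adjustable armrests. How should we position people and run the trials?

Thanks for the outline. People may tense up while calculating, but your EMG will let you reject those trials.

What catches my attention is that your cue feeds the very sense you are measuring, on the opposite side of the body. A stimulus intended as an instruction is still sensory evidence. If the brain weighs one side against the other, it can enter a judgement to which it seems irrelevant.

Your cue will excite left biceps spindles on every arithmetic trial and on no control trial. With both armrests facing forward, you could get a smaller illusion and credit it to mental load, even if arithmetic did nothing.

A pointer doesn't shut out the other arm. When the forearms are parallel, vibrating the second biceps lowers the extension illusion by roughly 2–3°, probably because the difference between the arms' signals contributes to felt position. So please swing the left armrest outward by about 90°, at the same elevation as the right, for every trial. The reduction there is only around 0.5°.

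Start each trial with a three-second flexor contraction of both arms at 30–50% effort, at the test angle. Take a baseline, vibrate at 70–80 Hz and about 1 mm, and take the second judgement at 30 seconds with vibration continuing. Wait for the baseline to return before repeating. Since these sizes rest on slim evidence, also include a block with the left vibrator on and off but no arithmetic, to measure whatever the cue still contributes.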